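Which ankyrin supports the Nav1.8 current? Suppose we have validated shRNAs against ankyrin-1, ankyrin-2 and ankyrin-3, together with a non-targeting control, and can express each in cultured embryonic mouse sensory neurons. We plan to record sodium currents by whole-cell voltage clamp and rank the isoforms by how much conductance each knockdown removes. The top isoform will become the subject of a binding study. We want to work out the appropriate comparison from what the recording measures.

Maximum conductance is G = N × p × γ, where N counts surface channels, p is their peak open probability and γ is their unitary conductance. The loss attributed to a knockdown is L = 1 − G(knockdown)/G(control). Thus L reports a scaffold's importance only in the state in which the cells are recorded.

In embryonic mouse sensory neurons, L for ankyrin-3 is indistinguishable from zero without stimulation, but is roughly a third or more after cAMP. A likely explanation is that cAMP delivers additional channels, which are endocytosed unless anchored, so that N then diverges between groups. A ranking made at rest would miss the relevant isoform.

It follows that both terms of the ratio must come from stimulated cells. Once knockdown is established, expose every group, including the control, to 250 µM 8-Br-cAMP for 30 minutes at 37°C just before same-day recording.

G must also represent the right channel. Under cAMP, losing ankyrin-1 or ankyrin-2 lowers total sodium conductance too, whereas only losing ankyrin-3 detectably lowers the tetrodotoxin-resistant part. Record in 500 nM tetrodotoxin, and rank the isoforms by stimulated L.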